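Scavenger cells in a nematode glow with tagged peptide collected from its neurons. Stimulate a few neurons and they can dim while the scavengers get no brighter, probably in part because other neurons secrete all the time.

The same animal's total bending can also stay level through a real change. It combines undulation with turning, and one tends to rise as the other falls. Both readouts merge several contributions and so can lose a shift in one.

**Worked case**

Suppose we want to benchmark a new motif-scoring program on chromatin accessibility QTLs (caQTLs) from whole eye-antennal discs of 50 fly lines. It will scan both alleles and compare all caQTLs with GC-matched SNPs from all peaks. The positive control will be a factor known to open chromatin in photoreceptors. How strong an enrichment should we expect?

This statistic merges contributions too, and the many will muffle the few. Photoreceptor peaks stand for the stimulated neurons, and all remaining peaks for the steady secretors. No opposing change, as in bending, is needed: unrelated caQTLs and nonfunctional motif matches suffice. Expect weak enrichment or none, which could condemn a sound program.

Run the benchmark within each cell type's accessible regions, taken from any suitable single-cell ATAC atlas of that tissue and stage. Draw both caQTLs and non-associated controls from the same set, or ordinary motif content will pass for a genetic effect. The control motif should fare better in photoreceptor regions, but expect modest significance, since perhaps only 30 to 50 caQTLs will alter it.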